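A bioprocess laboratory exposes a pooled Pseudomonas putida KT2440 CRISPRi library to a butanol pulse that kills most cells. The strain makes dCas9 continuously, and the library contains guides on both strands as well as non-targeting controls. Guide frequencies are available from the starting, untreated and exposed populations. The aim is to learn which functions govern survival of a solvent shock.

After g pool doublings, a guide with relative growth rate w changes in frequency by roughly 2^(g(w − 1)). Strong, coding-strand repression of ribosomal genes makes w small, leaving nothing to score. Mild, template-strand repression keeps w nearer one, so those guides remain, and log2(exposed/untreated) reflects their survival plus any growth difference.

Therefore, average that ratio over template-strand guides alone for such genes, and compare the ribosomal class with non-targeting controls. Slower translation predicts a positive shift. For butanol this is an extrapolation, so verify protection with absolute colony counts.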